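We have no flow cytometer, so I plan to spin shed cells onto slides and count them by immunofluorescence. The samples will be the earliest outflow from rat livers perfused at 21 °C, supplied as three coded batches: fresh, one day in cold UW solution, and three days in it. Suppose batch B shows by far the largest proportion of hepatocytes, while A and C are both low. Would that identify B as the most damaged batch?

B would most likely be the one-day batch. In the earliest outflow, hepatocytes form a share about eight times smaller after three days of storage than after one, and fresh livers also read low. Your best and worst batches could therefore be A and C. The reversal is in the fluid you collect, so counting under a microscope or working blind won't remove it.

Ask whoever runs the perfusions for a different sample. They should divert the first 100 ml and then recirculate 400 ml of oxygenated, supplemented Williams Medium E through the portal vein for 3 hours at 21 °C, building to 5 mmHg over 30 minutes with a 25 ml/min maximum. Hepatocyte share in that perfusate climbs from fresh through moderate to severe injury.

Spin down a known volume, and count intact, nucleated cells that stain for ASGR1 but not for leukocyte or endothelial markers. Record numbers per volume alongside proportions, and average by batch, because one-day livers vary widely. Assign your damage ranks from the recirculated slides, then break the code.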